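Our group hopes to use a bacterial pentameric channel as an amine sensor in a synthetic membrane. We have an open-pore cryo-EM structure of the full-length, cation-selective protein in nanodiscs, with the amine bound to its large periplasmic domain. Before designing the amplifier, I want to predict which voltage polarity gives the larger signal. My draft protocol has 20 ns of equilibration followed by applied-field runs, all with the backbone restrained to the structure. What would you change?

I would let the protein move freely for much longer before fixing its shape. Cations may enter through side openings in the periplasmic domain, and an open pore says little about their width. Freezing them while they are pinched can suppress inward flow severalfold, so you could choose your polarity because of an artifact.

Remove the restraints gradually and collect around four independent microsecond trajectories at 0 mV, with weak distance restraints keeping the amine in place. Wait until the domain RMSDs, pore hydration and widths of the pore, top opening and side openings stop drifting. Decide in advance on at least two later frames with typical side openings, rejecting any with a dry or collapsed pore.

Use each frame as its own backbone reference at 5 kcal/mol/Å², and keep your draft setup for comparison. At 0, ±100 and ±250 mV, measure net charge passed per unit time in three or more 150 ns runs, then fit the two directions independently.

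This approach has been demonstrated on only one channel and can exaggerate outward current. Record at both polarities in a bilayer before committing to the electronics.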